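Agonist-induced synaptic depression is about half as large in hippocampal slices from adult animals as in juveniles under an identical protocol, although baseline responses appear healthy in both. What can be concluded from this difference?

You can conclude that this protocol produces less depression in adult slices, but not yet that adult synapses have less capacity for it. A real developmental decline is my best bet, and is common for DHPG-induced LTD, but healthy baselines only show that basal transmission is intact.

These are the explanations worth separating, likeliest first:

1. The mechanism changes with age. In CA1, mGluR-LTD shifts from largely presynaptic expression in neonates towards AMPA receptor removal that requires protein synthesis. Compare paired-pulse ratios and sensitivity to about 20 µM anisomycin.

2. The same treatment is a weaker stimulus in adults. Lower receptor expression or coupling could leave them further from saturation. If you use (RS)-DHPG, the customary 100 µM gives only about half-maximal LTD in adult rat CA1, so a shift in sensitivity can look like lost capacity. Try a higher concentration and repeated applications.

3. The recording conditions affect the ages differently. Adult tissue tolerates slicing less well, and inhibition matures with age. Allow at least two hours of recovery, match responses at 40 to 50% of maximum, and consider protective cutting solution or picrotoxin with CA3 removed.

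4. The measurement includes lingering acute suppression. Compare the depression during the drug separately from that at 50 to 60 minutes of washout.

Start by replotting your existing time courses. Similar acute suppression followed by greater recovery in adults suggests a difference in establishing or maintaining LTD, whereas smaller acute suppression hints at weaker receptor activation.

The most useful new experiment is to raise the concentration in separate slices until each age reaches a plateau, which may take 1 to 3 mM with (RS)-DHPG. If the plateaus converge, the ages differ in ease of induction. If adults level off with less depression, even with repeated applications, reduced capacity becomes a reasonable claim. Interleave the ages, match dorsoventral origin, include time-matched vehicle slices, and treat the animal as the experimental unit.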